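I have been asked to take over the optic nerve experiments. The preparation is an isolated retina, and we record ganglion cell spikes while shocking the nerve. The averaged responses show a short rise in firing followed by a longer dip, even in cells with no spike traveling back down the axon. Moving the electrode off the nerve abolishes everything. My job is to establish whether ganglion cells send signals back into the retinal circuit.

My instinct is to credit gap junctions for the rise, but these observations only establish that it requires nerve stimulation. Cells could become temporarily more excitable without showing an antidromic spike.

I need a separate verdict on each phase. I will follow the same cells into 100 µM meclofenamic acid and retest both against baseline. Blocking gap junctions can erase the dip while sparing the rise. Losing the dip would confirm drug action and support feedback. A surviving rise might partly reflect intrinsic excitability, although residual coupling, chemical excitation and efferent fibers would remain possible. Until then, I will leave its mechanism open.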